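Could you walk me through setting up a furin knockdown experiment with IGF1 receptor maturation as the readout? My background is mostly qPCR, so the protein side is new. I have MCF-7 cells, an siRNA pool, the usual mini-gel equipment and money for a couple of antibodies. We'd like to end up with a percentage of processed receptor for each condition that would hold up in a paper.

Use a reducing western blot with an antibody against the IGF1R beta subunit, which detects both the precursor (about 200 kDa) and mature beta chain (about 95 kDa). Choose one without insulin receptor cross-reactivity, and make anti-furin your second purchase.

1. Transfect cells in six-well plates with 10 to 25 nM siRNA, alongside a non-targeting pool. For a positive control, use 25 to 50 µM furin inhibitor I for 24 to 48 hours.
2. Confirm knockdown by qPCR at 48 hours. Harvest protein at 72 and 96 hours initially, since existing receptor turns over slowly.
3. Lyse in cold RIPA with protease inhibitors, measure protein by BCA, and heat 20 to 30 µg in sample buffer with fresh DTT.
4. Run a 7.5% gel and wet-transfer overnight at 30 V in the cold with 10% methanol. Poor precursor transfer inflates apparent processing.
5. Stain for total protein, block in 5% milk, and incubate with primary overnight (typically 1:1,000), then secondary for an hour.
6. Image without saturation, subtract background, and calculate percent processed as 100 × beta / (beta + precursor).

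For publication, run at least three independent transfections, check both bands' linearity with a lysate dilution series, and confirm with two individual siRNAs. If good knockdown has little effect but the inhibitor works, residual furin or related convertases are probably doing the cleaving.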